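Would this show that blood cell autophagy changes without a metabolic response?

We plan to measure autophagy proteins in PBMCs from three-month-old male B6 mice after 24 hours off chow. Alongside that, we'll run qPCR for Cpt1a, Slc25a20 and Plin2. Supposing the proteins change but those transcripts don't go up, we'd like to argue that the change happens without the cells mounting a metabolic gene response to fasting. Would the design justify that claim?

No, because those transcripts can fail to rise in cells that are responding. They are PPARα targets that work as fasting markers in human PBMCs. In young C57BL/6 males at 24 hours, expect no clear rise in Cpt1a or Slc25a20 and a fall in Plin2. Meanwhile, the SREBP-1 pathway genes Srebf1, Insig1 and Scd1 go down. Your design would miss that response and could lead you to claim there wasn't one.

Add those three, with Srebf1a primers for Srebf1. Keep your current assays as well, because reports from different labs are mixed and you need to see how both panels behave in your hands. Take a fed sample two hours into the light period, wait a week, then fast the same mice for 24 hours from that time and resample. Document weight loss and increased blood ketones, and validate your reference genes.

If both panels are flat, investigate group size, baseline feeding, assay sensitivity and cell mix before interpreting them. If the SREBP-1 genes fall across the group, or the PPARα targets rise, drop the claim and report your autophagy findings as accompanying a transcriptional fasting response.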